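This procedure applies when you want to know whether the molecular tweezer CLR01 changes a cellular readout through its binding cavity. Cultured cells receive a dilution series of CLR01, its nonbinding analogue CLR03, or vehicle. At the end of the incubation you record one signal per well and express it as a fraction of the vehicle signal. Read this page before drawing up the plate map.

A per-well signal depends on how many healthy cells remain, and CLR03 can harm cells at doses where CLR01 does not. In serum-free human fibroblasts, expect CLR03 to lower 24-hour MTT viability somewhere above 16.7 µM, while CLR01 is tolerated up to 50 µM. Automatically matching every dose can therefore give you a damaged reference.

1. **Titrate each compound for viability, including the control.** Use the assay's own density, medium and duration, with several points between 15 and 50 µM. Count nuclei alongside MTT, which reports metabolism. Every later choice depends on this step.
2. **Give each compound its own ceiling.** Fix the criterion beforehand, for example 90% of vehicle viability, so that the results cannot sway it. Without a pilot, cap CLR03 at 16.7 µM under the conditions above.
3. **Test specificity at equal doses below both ceilings.** Pairs at 5 and 15 µM are reasonable. Higher pairs can mislead: if CLR01 leaves a fraction r of the signal and CLR03 leaves a fraction v of the cells, their ratio is roughly r/v, which understates inhibition.
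4. **Compare higher CLR01 doses with vehicle.** Measure viability in parallel. A lower CLR03 dose is not a matched control, so report cavity dependence as untested for effects seen only here.
5. **Confirm that CLR03 wells resemble vehicle wells.** If cell number and signal both drop, reduce the dose. Dividing by cell number is insufficient because stressed survivors behave differently.

Do not add serum simply to protect the cells, since it can suppress CLR01 activity.

The 16.7 µM limit rests on little evidence from one cell type, and the mechanism and exact onset are unknown. Titrate again whenever the cells, medium, duration or batch change. If CLR03 proves harmless throughout your range, match every dose.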